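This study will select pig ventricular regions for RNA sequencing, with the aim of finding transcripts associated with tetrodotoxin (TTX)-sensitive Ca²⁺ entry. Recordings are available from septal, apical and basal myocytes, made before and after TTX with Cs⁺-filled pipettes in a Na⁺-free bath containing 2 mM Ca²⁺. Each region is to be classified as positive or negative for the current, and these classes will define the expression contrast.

Classification will wait for new recordings with impermeant N-methyl-D-glucamine (NMDG⁺) inside. Cs⁺ escaping through Na⁺ channels is also TTX-sensitive and can outweigh Ca²⁺ entry, so the available traces could create falsely negative regions and invalidate the contrast.

Pipettes will contain 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA (pH 7.3 with HCl), with no Cs⁺, K⁺ or Na⁺ on either side. If every region shows inward difference current, density will replace the classes. Because support comes from limited mouse data, we will check for masking against the earlier recordings.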